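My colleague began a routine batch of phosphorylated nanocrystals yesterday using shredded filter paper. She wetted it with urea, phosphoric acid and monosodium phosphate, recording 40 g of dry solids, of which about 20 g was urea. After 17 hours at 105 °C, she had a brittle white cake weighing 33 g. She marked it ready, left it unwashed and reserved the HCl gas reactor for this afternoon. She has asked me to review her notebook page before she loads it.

The cake is about 13 g too heavy. Subtracting the urea from the starting solids predicts a finished mass near 20 g, with a small addition for retained ammonia. At 33 g, much of the urea or its decomposition products must remain. Material in that state blackens almost immediately under HCl gas without any heating, and no later wash repairs it. Being brittle and white does not show that it is ready.

She should cancel the reservation and return the cake to the ventilated oven at 105 °C, allowing about three days in total. Weighing morning and evening will reveal a linear decline followed by a slower loss of labile products. She should wait out both stages and remove it once the readings nearly level off close to the target. A faintly tan surface is acceptable, although needless further heating will deepen it.

After blending and letting the powder pick up around 6% moisture, she should expose a spatula tip of it. How much residue triggers blackening is unknown, so that check decides whether the rest needs more time.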